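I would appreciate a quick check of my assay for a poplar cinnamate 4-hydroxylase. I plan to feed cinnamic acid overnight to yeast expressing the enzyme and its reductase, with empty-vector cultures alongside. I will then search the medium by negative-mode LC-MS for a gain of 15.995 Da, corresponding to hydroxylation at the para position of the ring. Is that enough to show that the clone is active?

Yes, that is the right target. Searching only for the hydroxylated product becomes risky in long yeast feedings when that product is a primary alcohol, as with pinoxaden, for which grass CYP81 cultures give the carboxylic acid instead. Your enzyme hydroxylates the ring and makes a phenol, so there is no primary alcohol to become an acid.

Follow cinnamate at m/z 147.045 and p-coumarate at 163.040, match the product's retention time to a standard, and compare it with the empty-vector background. Run the overnight feeding as you have designed it.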